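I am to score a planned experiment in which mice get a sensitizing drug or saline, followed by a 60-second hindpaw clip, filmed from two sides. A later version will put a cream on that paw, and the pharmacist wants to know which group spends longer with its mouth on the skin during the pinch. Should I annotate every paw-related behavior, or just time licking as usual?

I would be recording one activity out of several that share the same minute. That can mislead when the activity stands in for an underlying state, because a rival activity may crowd it out as the state intensifies. With a clip, hard shaking probably takes time from licking, so a mouse in more pain can look relieved. A pain comparison would need shaking time and licking after removal too.

Here, though, licking stands in for nothing. The pharmacist wants oral contact itself. The drugged mice may well shake more and lick less, but then they really have spent less time licking the skin, and that is the correct answer whatever the reason.

I'll just time licking, counting any biting or mouthing of the paw with it, from the start to the end of each bout, and report total seconds per mouse.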